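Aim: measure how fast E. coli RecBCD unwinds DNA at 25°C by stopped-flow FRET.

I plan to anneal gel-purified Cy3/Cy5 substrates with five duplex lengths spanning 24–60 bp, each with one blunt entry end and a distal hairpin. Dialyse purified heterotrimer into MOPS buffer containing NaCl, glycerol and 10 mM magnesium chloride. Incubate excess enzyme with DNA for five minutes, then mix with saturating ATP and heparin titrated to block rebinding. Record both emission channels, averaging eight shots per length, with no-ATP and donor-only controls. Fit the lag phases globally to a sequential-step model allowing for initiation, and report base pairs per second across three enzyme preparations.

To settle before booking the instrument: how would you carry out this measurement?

Let's follow one enzyme through the experiment and see whether RecBCD gives us what a lag measurement needs: a synchronized start, a single passage and a delay long enough to resolve.

Many helicases need a single-stranded tail and must assemble on the DNA. RecBCD binds blunt ends tightly as a complete heterotrimer, so five minutes with excess enzyme should load it, while the hairpin blocks entry from the far end. We might worry about leaving a nuclease with DNA in 10 mM magnesium, but appreciable duplex degradation depends on ATP-driven movement. Binding does melt a few terminal base pairs, which gives a common offset without changing how the lag grows with length.

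Speed is the next concern. At a rough 500 to 800 base pairs per second, our duplexes take about 30 to 120 ms to unwind, comfortably beyond a dead time of a few milliseconds. The enzyme normally travels thousands of base pairs, so little should fall off early. Heparin stops free and released enzyme from starting again, and because it arrives with the ATP, it has little time to disturb loaded complexes.

Could the fluorescence mislead us? An approaching protein can brighten Cy3, and that can carry through to Cy5 by energy transfer. The donor-only control reveals this effect, and the two channels help distinguish it from strand separation, which moves them in opposite directions. The no-ATP control covers mixing artifacts and bleaching.

Finally, slow initiation could pass for slow unwinding on a single substrate, but five lengths and an initiation term let us separate them. Step size and stepping rate may trade off in the fit, yet their product, the speed we are reporting, is usually much better constrained.

I would book the instrument and go ahead as planned. I am fairly confident that the risk of a misleading unwinding rate under these conditions is low.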